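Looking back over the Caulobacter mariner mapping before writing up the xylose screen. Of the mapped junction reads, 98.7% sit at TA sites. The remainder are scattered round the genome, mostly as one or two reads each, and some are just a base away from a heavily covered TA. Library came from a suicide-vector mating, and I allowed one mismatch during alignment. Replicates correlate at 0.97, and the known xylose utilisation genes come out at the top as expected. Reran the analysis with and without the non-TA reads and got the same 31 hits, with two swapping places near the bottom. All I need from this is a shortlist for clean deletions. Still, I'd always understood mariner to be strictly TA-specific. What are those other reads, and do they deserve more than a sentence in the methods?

Those reads are mostly technical background, perhaps with a few real non-TA insertions, and one sentence in the methods is enough. Mariner has a very strong preference for TA, but it isn't absolute, and 98.7% is what a good library looks like.

The remainder probably has three sources:

- Reads one base from a heavily covered TA almost certainly belong to that TA. A small sequencing or PCR indel, or trimming that is off by one base, shifts the apparent junction, and abundant sites produce the most such errors.
- Scattered singletons and doubletons are typically PCR or ligation chimeras, mispriming products or misalignments, to which allowing one mismatch can contribute a little.
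- A few may be real insertions at other dinucleotides, which mariner makes at low frequency. At one or two reads each, you can't distinguish them from artefacts, and you don't need to.

You have already done the check that matters by getting the same 31 hits either way. Two swapping places near the bottom is immaterial, and the replicate agreement and recovery of known xylose genes both support the screen. I'd report the TA-only analysis, with wording such as: "Reads were aligned allowing one mismatch, and analysis was restricted to junctions at TA sites (98.7% of mapped junction reads); including non-TA reads did not change the set of 31 hits."

For the deletion shortlist, favour genes with large effects supported by several independent TA sites across the coding region, and look at operon context in case an insertion is acting on a downstream neighbour. Make the deletions in frame, include one known xylose utilisation gene as a positive control, and compare growth on xylose and glucose to separate specific defects from generally poor growth.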